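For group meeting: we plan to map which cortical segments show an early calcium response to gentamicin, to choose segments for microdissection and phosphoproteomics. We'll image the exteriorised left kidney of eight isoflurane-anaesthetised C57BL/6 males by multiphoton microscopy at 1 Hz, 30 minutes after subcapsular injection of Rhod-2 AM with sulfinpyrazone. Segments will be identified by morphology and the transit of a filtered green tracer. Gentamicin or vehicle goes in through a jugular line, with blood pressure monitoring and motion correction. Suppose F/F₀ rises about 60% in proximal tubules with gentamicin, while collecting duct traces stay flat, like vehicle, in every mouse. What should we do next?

The tempting move is to dissect proximal tubules as the responders and collecting ducts as the unresponsive comparison, so we should ask how well each half holds up. Could the proximal rise come from movement or a change in perfusion? Vehicle covers the injection itself, the pressure trace would reveal a systemic drop, and we correct for motion. A reproducible 60% rise also fits the segment that takes up filtered gentamicin through megalin. Rhod-2 accumulates in mitochondria, so we may be seeing partly mitochondrial calcium, but that would still justify choosing the segment.

Could we have missed a collecting duct response through timing? Sampling at 1 Hz should catch transients lasting several seconds, and filtered drug should arrive within minutes, much as our tracer does. Misidentification seems unlikely too, since morphology and tracer transit together separate proximal from distal segments well.

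What we haven't shown is that those ducts can report calcium at all. Rhod-2 AM has to reach the cells from under the capsule, enter, be cleaved and stay there, and each step can differ between segments. Sulfinpyrazone slows anion export but doesn't guarantee loading. The green tracer lets us find a duct whether or not it contains indicator, and dividing background fluorescence by its own baseline gives a perfectly flat trace, just like vehicle. Eight mice loaded identically would repeat that failure eight times, while the proximal response validates the dye only in proximal cells. Poor loading is a risk, not something we've established, but it could make us discard a responsive segment or build the phosphoproteomics around a false negative control.

We're fairly confident in selecting proximal tubules, and we'll leave collecting ducts unclassified until we've repeated the imaging in two or three mice, finishing with local ionomycin while recording the same ducts. If they brighten clearly, their silence under gentamicin becomes credible. If they don't, we need a working indicator in that segment before ruling it out.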